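When does a preparation step become a treatment? Drugs that stall ribosomes are meant to hold them and their partner proteins in place for detection. Given too strongly or for too long, they can instead diminish a partner's signal, probably because the cell responds by shutting down the initiation of protein synthesis.

Even fresh medium can be a treatment. BeHAPe cells, engineered for sodium channel recording, bulge into membrane blebs when resuspended in it, probably because of an off-target mutation. Medium already conditioned by a culture helps. In both examples, the cells change during the effort to get them ready.

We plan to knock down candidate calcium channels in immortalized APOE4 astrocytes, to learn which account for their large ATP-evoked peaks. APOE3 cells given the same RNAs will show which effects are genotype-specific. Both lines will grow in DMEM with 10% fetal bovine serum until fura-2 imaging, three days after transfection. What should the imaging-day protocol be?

Imaging day brings several changes of liquid, and anything that cells sense in those changes can enter the result. A saline bath would stand where the drug and the fresh medium stand above. It would inflate APOE3 peaks, removing the excess that we want to explain and making genotype-specific effects hard to interpret.

For these lines, 2-5 minutes without serum brings APOE3 peaks up to APOE4 levels, cancelling a roughly 2.5-fold difference, probably through lipoprotein loss. Unlike the drug exposure, this cannot usefully be shortened. Unlike the blebbing cells, these need only fresh complete serum.

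1. Prepare phenol-red-free, HEPES-buffered DMEM with 10% serum from a single lot.
2. After loading, wash two or three times and rest the cells in it for 20-30 minutes.
3. Record at 37°C, with serum in both the perfusate and the 100 µM ATP.
4. Run control-RNA coverslips after five serum-free minutes as a separate condition, which should raise only APOE3 peaks.
5. Score knockdowns only against controls recorded in serum.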